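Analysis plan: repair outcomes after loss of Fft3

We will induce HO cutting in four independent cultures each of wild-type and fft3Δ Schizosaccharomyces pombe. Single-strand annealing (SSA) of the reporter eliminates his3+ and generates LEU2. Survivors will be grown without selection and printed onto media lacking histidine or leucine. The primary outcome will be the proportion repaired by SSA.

His− Leu− colonies will initially be unassigned. In fft3Δ, most or all carry the SSA product, so treating them as end joining would create a spurious pathway shift.

We will randomly select and purify 20 per strain from nonselective plates, then sequence LEU2 and the cut site with parental and Leu+ controls. End-joining calls will require a junction, and amplification failures will remain unassigned. The fraction with SSA junctions, f, will be reported with a binomial interval. Strains will be compared using plate-scored SSA + (f × double negatives), divided by colonies scored and corrected for uninduced background.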